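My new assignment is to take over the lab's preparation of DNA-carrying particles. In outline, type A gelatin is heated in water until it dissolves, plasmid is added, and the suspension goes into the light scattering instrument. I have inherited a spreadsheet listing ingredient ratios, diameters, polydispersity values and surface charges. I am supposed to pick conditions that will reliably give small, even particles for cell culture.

These numbers arise from gelatin and DNA associating through opposite charges, so they reflect conditions at the moment of contact. My spreadsheet omits the temperature at that moment. Gelatin used straight from heating can yield particles more than twice as big and much less even, so simply picking the best row could mislead me.

I will dissolve at 55 °C, then equilibrate both solutions at 37 °C. Using purified water near pH 6, I will add 100 µg/mL plasmid to equal volumes of 2–10 mg/mL gelatin and vortex flat out for one minute. From that series I will take a measured ratio just off charge neutrality, where clumping occurs, seeking 150–200 nm and polydispersity near 0.2.

Only then does reheating help. Four cycles, each 30 minutes at 55 °C followed by 5 minutes at 0 °C, should improve survival without a crosslinker. I will check by nanoparticle tracking across four hours in 37 °C medium. As this guidance comes from a single gelatin, I will also screen mixing temperatures with ours.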